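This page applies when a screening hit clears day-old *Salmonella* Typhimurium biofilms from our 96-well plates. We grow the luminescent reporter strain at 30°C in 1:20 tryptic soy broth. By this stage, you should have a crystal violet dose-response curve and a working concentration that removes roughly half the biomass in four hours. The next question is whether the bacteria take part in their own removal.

1. **Find the azide dose that actually silences your biofilms.** Test 0.5–10% (w/v) sodium azide against azide-free medium, recording light every 15 minutes overnight. Take the mildest exposure that maintains background throughout the assay. Expect about 6% for 2 hours, though this rests on limited evidence. The customary 0.02–0.2% leaves cells able to respond.
2. Weigh azide in the hood, because the 0.60 g needed per 10 mL is potentially lethal.
3. After pretreatment, give hit or vehicle in either full-strength azide or plain medium. Inhibition is reversible, so the plain-medium pair tests recovery.
4. Follow a duplicate plate's luminescence, because suppression must persist with the hit present.
5. At 2 and 4 hours, wash out all azide, since acid liberates toxic gas, and stain. Report 100 × hit absorbance / matched vehicle absorbance after blank subtraction. Azide alone should leave biomass intact.
6. Conclude that cells probably participate if azide blocks clearing and washout restores it. Clearing despite suppression suggests independence from metabolism. No clearing in either arm is inconclusive, so check viability and retest unexposed biofilms.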